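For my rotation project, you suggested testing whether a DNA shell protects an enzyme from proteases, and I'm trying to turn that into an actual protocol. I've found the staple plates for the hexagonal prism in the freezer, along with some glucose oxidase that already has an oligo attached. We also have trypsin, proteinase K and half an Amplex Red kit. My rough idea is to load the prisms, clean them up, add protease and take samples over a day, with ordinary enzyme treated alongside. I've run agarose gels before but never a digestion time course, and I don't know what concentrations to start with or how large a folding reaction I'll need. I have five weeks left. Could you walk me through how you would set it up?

Start by checking that you can digest the unprotected enzyme, because native glucose oxidase is quite protease resistant.

- In week one, treat 10 nM conjugate with each protease at 0.01, 0.1 and 1 mg/mL at 37 °C, in Tris at pH 7.5 to 8 with 12 mM magnesium chloride. Pick a condition that removes most activity within hours. If neither works, we should change enzymes.

- In week two, fold 200 µL at 20 nM scaffold with tenfold excess staples. Remove spare staples, load overnight with threefold excess conjugate, then gel purify, since 100 kDa filters retain this enzyme. Expect roughly 1 pmol.

- In week three, compare loaded prisms, free conjugate and conjugate mixed with prisms lacking capture strands, each with and without protease. Use 50 µL at about 2 nM, matching starting activities. Take 5 µL at 0, 1, 2, 4, 8 and 24 hours.

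- Stop samples with 2 mM fresh PMSF (toxic), dilute twentyfold in magnesium buffer, and measure initial rates with 50 µM Amplex Red, 0.1 U/mL HRP and 50 mM glucose. Check that stopped protease leaves the HRP working.

Plot activity relative to each sample's no-protease control, and confirm on agarose that the prisms survived. That leaves two weeks for independent repeats.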